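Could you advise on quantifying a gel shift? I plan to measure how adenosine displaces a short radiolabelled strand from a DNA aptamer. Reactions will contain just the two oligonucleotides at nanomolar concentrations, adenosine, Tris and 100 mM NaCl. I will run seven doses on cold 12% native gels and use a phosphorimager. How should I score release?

Adenosine quenching the label might be a first worry, but it cannot quench radioactive decay. Scoring the free band does treat everything else as one complex, which overcounts if another pool exists. Pelleted Gag protein exaggerates virus-like particle yields in this way, probably through co-sedimenting aggregates. With transcription factors, the extra pool is protein-DNA precipitate, and a ligand that prevents it imitates release.

Your mixture has no protein or other precipitant, and short, dilute DNA stays dissolved in that buffer. Newly freed strand therefore comes from the aptamer complex. Load equal counts, divide each free band by the probe-only lane, subtract the zero-adenosine value, and plot the result against dose.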